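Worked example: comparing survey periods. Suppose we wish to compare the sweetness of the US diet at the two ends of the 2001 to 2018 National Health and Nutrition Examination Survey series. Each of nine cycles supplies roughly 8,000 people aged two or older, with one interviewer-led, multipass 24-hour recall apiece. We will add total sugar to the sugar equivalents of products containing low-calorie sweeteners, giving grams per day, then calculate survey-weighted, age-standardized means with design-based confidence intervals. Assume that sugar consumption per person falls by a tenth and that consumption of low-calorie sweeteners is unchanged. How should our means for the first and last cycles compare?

The multipass 24-hour recall was designed to estimate group intakes in free-living populations, which is its use here. One day describes an individual poorly, but thousands of days estimate a mean well. A comparison across years also relies on people reporting a similar fraction of what they consume in each period.

That fraction deserves attention, because sweets and soft drinks are under-reported, and rising obesity or growing disapproval of sugar could increase the omissions. Constant proportional under-reporting lowers both means and leaves the percentage change intact. Only drift matters. If roughly 85% of sugar were reported initially, that would have to rise to about 94% to erase the decline, or fall to about 76% to double it. With broadly similar interviewer-led methods throughout, a drift of a few points is more plausible. For example, ten percentage points more obesity, with those affected omitting an extra tenth of their intake, would shift the mean by only about 1%. That could modestly exaggerate the fall without changing its direction.

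The remaining step is arithmetic, since only the sugar component declines. With illustrative starting values of 130 g of sugar and 20 g of sweetener equivalents, the total moves from 150 to 137 g per day. Standard errors of roughly 2 g per cycle are small beside that difference.

The last cycle's mean should therefore be clearly lower than the first, by somewhat less than a tenth. The expected fall is 10% multiplied by sugar's initial share of the total, or roughly 8 to 9%.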